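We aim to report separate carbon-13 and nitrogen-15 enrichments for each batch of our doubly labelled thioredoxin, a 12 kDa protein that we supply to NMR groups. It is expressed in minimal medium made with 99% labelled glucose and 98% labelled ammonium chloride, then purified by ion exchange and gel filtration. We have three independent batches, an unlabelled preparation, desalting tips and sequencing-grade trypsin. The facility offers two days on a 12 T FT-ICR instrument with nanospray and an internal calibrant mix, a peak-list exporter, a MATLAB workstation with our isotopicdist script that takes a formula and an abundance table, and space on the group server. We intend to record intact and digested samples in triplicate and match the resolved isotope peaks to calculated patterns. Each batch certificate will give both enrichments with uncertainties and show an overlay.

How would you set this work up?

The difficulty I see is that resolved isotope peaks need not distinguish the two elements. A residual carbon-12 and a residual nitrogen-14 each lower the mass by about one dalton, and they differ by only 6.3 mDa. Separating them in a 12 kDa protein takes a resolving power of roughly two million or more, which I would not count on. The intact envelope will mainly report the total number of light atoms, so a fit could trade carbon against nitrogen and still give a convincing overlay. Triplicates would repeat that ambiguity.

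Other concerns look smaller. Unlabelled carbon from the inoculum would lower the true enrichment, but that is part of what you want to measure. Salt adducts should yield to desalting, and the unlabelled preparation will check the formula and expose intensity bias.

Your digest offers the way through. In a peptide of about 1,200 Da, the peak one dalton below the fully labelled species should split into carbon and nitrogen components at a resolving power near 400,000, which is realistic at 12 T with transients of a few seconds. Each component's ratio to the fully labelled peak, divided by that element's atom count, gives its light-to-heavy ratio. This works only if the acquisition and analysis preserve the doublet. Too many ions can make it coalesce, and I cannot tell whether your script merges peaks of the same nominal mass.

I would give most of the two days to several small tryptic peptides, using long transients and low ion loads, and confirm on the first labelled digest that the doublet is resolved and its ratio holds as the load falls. Before fitting, ask whether the calculation is as accurate as the measurement. Internal calibration checks the instrument alone, so give the script a problem with a known answer. At 100% labelling, it should return the unlabelled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm.

Reasoning would not predict a failure here, but limited testing of isotopicdist near full enrichment has found that its masses can be several ppm out for peptides and upwards of 15 ppm for proteins. That could put a calculated carbon component on the measured nitrogen one, and a good fit to unlabelled material would give no warning.

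Use a direct centroid calculator such as emass for the envelopes, once it passes that test, and calculate the doublet positions from exact isotope masses. Keep matching at 1 ppm, since a wider tolerance lets the two elements trade off. Report enrichments from the component ratios, with uncertainties across peptides and replicates, and draw the certificate overlays from the verified calculations.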